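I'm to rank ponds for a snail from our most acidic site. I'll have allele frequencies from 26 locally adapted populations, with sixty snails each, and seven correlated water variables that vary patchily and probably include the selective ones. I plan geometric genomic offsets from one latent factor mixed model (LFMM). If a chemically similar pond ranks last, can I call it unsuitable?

Poorly measured frequencies would be the usual worry, but sixty snails per pond is ample. What bothers me is asking a few independent cases to separate predictors that move together. A regression can then estimate their combined effect while dividing it almost arbitrarily.

My cases are the 26 ponds, and the division is among water variables at every SNP. Squaring those errors probably inflates some offsets far more than others, so last place could belong to a perfectly good pond. I couldn't reject it yet.

I'll fit a separate LFMM for each standardized variable and stack the effect sizes as columns of B, with L rows for SNPs. For source-to-pond differences d, the offset is dᵀBᵀBd/L, with cross terms kept. This counts shared effects repeatedly, yet tends to rank better. Since that rests on simulations, I'll also rank by squared Euclidean distance and repeat with each population left out, calling the pond a poor prospect only if it stays near the bottom.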